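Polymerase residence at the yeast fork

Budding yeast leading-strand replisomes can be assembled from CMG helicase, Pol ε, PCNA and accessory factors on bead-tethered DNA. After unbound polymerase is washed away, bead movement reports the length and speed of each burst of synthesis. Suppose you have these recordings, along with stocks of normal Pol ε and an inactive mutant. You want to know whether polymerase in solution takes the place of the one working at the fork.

Adding the mutant and looking for shorter runs is insufficient, because extra polymerase may also bind and stabilize the helicase. Approximate the run length as L ≈ v/(k₀(c) + k_ex·c), where v is speed, c is mutant concentration, k₀ is the spontaneous stopping rate and k_ex is the displacement constant. If k₀ falls, runs can lengthen.

The essential comparison has three arms: no free polymerase, active polymerase, and an equal concentration of mutant lacking both polymerase and exonuclease activity. Score uninterrupted runs separately from total length across pauses. Shorter runs with mutant than with active enzyme suggest exchange, while equal lengthening suggests stabilization. Check the latter by adding mutant to helicase alone and looking for longer unwinding.

Next, separate displacement from replacement. Filling a vacancy cannot shorten runs below the washed baseline, since those runs had already ended. In a bulk time course with saturating mutant, products that grow normally and stop near the unchallenged single-molecule total length point to replacement after dissociation. Conclusions apply only to the strand and concentrations tested.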